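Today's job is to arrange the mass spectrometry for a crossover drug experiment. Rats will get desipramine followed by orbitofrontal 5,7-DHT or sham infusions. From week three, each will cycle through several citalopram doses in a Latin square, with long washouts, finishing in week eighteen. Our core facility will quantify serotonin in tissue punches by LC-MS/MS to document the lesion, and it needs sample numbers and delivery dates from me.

Even LC-MS/MS cannot detect a deficit that has gone. With raphe neurons largely spared, orbitofrontal serotonin can climb from about 20% of sham at three weeks to normal around three months, unlike the partial rebound in medial prefrontal cortex. I therefore expect week-eighteen punches to resemble shams.

I will book separate, identically operated lesion and sham groups for week three, each numbering 16 × (SD/difference)² + 1, plus spares (80% power, two-sided 0.05). The crossover assumes a stable lesion and the recovery curve is uncertain, so I will shorten the schedule and sample its end too.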